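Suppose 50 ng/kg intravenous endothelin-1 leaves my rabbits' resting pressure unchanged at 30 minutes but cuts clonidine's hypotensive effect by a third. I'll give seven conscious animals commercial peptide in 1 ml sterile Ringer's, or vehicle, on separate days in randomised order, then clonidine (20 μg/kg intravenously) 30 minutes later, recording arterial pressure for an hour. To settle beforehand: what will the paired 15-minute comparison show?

If this experiment wrongly showed no interaction despite normal vehicle responses, the first suspect would be peptide delivery. Resting pressure is expected to stay unchanged, so it cannot confirm that the dose arrived. A rabbit of roughly 2.5 to 3 kg receives about 125 to 150 ng, giving a solution of around 50 to 60 nM. Without carrier protein, some could adsorb to the tube, syringe and catheter. However, erasing the effect would probably require losing most of the dose. With fresh dilution, brief contact and a flushed line, partial loss is more likely, which might trim the difference without changing its direction. Low-binding tubes and 0.1% albumin in both solutions are inexpensive protection.

A second suspect is timing, since endothelin-1 leaves the circulation within minutes and the comparison falls 45 minutes after injection. Its receptor binding and effects last much longer, however, and the supposed interaction already implies an action that persists into the clonidine response. Intravenous clonidine's brief initial pressor phase should be over by 15 minutes, so the reading should capture the hypotension.

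The paired comparison should therefore show a smaller fall in pressure after endothelin-1, about two thirds of that after vehicle, from similar starting pressures. For illustration, a 15 mmHg fall would become about 10 mmHg, a paired difference of 5 mmHg. With seven animals, a difference of that size would reach conventional significance if the standard deviation of the paired differences were below roughly 5 mmHg.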